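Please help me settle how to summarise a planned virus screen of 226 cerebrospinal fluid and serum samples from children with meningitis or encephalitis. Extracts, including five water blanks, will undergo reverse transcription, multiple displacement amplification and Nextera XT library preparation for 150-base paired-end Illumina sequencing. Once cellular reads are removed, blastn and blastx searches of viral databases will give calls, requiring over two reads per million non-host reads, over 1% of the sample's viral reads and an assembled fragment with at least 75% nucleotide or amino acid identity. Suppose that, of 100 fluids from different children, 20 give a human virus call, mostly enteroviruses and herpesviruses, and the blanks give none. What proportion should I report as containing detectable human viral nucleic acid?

Let's imagine that our 20 calls turn out to be wrong despite clean blanks, and walk backwards to see where that could happen.

The last step is database matching, and water blanks test it poorly because they contain almost no human DNA. A leftover human repeat or an amplification chimera could resemble a virus, particularly a repetitive stretch of a herpesvirus. But we have already removed cellular reads, and we require an assembled fragment as well as read support. Scattered sequencing errors won't build an enterovirus coding sequence or a distinctive herpesvirus gene. To change the picture, several children's calls would have to rest entirely on spurious matches. An odd borderline call is possible, and searching the fragments against a general database would expose it, but wholesale invention is unlikely.

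One step earlier, we could have real viral sequence in the wrong sample, through carryover or index misassignment. Our 1% rule offers little protection when a sample has few other viral reads, and five blanks could miss a sporadic splash. However, widespread leakage should also reach blanks processed and sequenced alongside the samples, and ours have no calls. The viruses are also the ones we would expect in these children. We would revisit a weak call identical to a very strong one in the same run, but nothing given suggests that pattern.

So we report 20 of 100 cerebrospinal fluids, or 20%, with a 95% confidence interval of roughly 13 to 29%, as containing human viral nucleic acid detectable by this workflow at the stated thresholds. We add that none of the five blanks gave a call, and summarise the sera separately with their own denominator. That figure describes detection, so it does not establish that each virus caused the illness or that the other 80 children were uninfected.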